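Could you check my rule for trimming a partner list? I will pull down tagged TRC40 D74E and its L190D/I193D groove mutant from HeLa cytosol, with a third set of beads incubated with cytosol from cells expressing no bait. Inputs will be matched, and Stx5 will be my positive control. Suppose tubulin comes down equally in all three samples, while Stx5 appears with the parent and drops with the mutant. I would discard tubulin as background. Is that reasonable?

Yes. Survival with a charged groove mutant needs a closer look when the protein binds above the no-bait level. Golgin-84, for example, stays with TRC40's aspartate mutant but falls when lysines occupy those positions. In your scenario, though, tubulin comes down just as well without any bait. That signal does not require TRC40, so an opposite-charge mutant would have no bait-dependent binding to explain. The Stx5 pattern would confirm that the pull-down and mutation are working. If the lanes look as you describe, mark tubulin as background and remove it.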